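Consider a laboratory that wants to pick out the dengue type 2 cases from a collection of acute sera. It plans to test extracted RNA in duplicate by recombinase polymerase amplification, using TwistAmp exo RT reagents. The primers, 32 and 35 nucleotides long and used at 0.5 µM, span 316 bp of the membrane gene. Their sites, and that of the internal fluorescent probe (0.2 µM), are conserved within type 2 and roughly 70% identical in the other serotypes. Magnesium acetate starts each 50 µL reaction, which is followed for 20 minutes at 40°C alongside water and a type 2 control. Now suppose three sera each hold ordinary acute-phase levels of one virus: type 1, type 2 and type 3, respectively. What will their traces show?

Let's start with what this chemistry was built for: short stretches of double-stranded DNA that recombinase-coated primers can invade. We are giving it folded, single-stranded RNA, so we depend on making cDNA first. The RT formulation supplies that step, and extraction removes most serum inhibitors. Our 316 bp product is longer than the roughly 100 to 200 bp preferred for fast reactions, and both length and folding could cost some speed and sensitivity. That would matter near the detection limit, but ordinary acute sera should supply roughly thousands to millions of copies per reaction, leaving us a good margin.

Next we should ask whether the other serotypes could light up. At 40°C we have no stringent annealing step, and recombinase amplification can tolerate several mismatches. So let's count. At 70% identity, we have about ten mismatches in each primer and about fifteen in a typical probe of around 50 nucleotides. For a false signal, both primers would have to work despite that burden, and the probe would then have to form a good enough duplex for exonuclease III to cut its abasic site and separate fluorophore from quencher. One poorly matched primer might occasionally extend, but all three recognition steps succeeding well enough to give a curve within 20 minutes is very unlikely at ordinary viral loads.

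So we expect the type 2 serum to give a clear rise in both duplicates, at roughly five to twelve minutes depending on its load. The type 1 and type 3 sera should stay at baseline, like the water, while the type 2 control rises. The assay should pick out the type 2 case as planned.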